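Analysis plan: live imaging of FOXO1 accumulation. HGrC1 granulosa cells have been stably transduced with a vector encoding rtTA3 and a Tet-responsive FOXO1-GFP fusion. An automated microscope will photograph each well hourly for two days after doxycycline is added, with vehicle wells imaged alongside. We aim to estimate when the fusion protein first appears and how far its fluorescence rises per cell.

We expect fluorescence in the first frame. HGrC1 was immortalized with a Tet-Off system and retains tTA, which activates Tet-responsive promoters without doxycycline. The drug should mainly replace tTA with rtTA3, so there may be no onset to time.

We will therefore compare background-subtracted intensities in parental, vehicle and treated wells before any scaling to time zero. Because the weak drug response is inferred from mechanism, we will measure it as treated intensity divided by vehicle intensity. Onset will be fitted only if vehicle signal is a small fraction of treated signal. Otherwise, timing experiments will move to a tTA-free host.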